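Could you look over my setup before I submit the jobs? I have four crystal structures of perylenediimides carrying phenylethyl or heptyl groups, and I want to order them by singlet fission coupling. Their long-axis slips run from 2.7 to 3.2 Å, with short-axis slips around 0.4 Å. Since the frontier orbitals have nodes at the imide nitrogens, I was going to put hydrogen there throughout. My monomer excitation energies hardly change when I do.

Couplings arise between molecules, and your slips can place one molecule's chain over its neighbour's π core. That can shift a coupling either way, up to roughly twofold, without changing monomer energies. Hydrogen or methyl would erase the contact and could scramble your order.

Inspect the intact dimers and keep everything through the contacting atoms, at least ethyl, positioned as in the crystal. Ethyl has had little validation, so check each packing's coupling against the full substituent at one affordable level, extending the cap where needed. Trust only differences well beyond the remaining discrepancy.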